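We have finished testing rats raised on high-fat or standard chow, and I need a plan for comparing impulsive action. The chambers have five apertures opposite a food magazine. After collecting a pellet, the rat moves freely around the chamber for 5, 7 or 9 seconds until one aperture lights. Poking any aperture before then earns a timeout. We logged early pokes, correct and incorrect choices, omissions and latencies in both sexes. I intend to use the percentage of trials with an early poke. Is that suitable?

Yes, that is suitable. Counting only completed early responses can understate impulsivity when an animal must hold a position until the cue, because it can withdraw and return without reaching a response port. Your rats move freely during the delay. There is no hold to break and there are no such withdrawals to recover, so use the usual five-choice analysis.

1. Before comparing diets, fix which sessions count and what training criterion a rat must meet. Exclude correction trials if your program repeats trials after errors.

2. Assign each trial one outcome: premature, correct, incorrect or omitted. Keep additional pokes during timeouts out of the premature count.

3. For each rat, calculate the premature percentage as 100 × premature / (premature + correct + incorrect + omitted).

4. Calculate and plot it separately at 5, 7 and 9 seconds. Longer waits usually provoke more early pokes, and pooling can dilute a difference.

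5. Test diet, delay and their interaction, accounting for sex and repeated measures. A binomial mixed model of the trial outcomes is appropriate. Include litter or cage if diet was assigned that way, and check whether a few extreme rats drive the result.

6. Compare trials completed, accuracy, omissions and mean latencies to screen for learning, motivational or motor differences. This matters here because diet can change how much a rat wants the pellets.

7. If attention lapses also interest you, assess them separately. For each rat and delay, calculate reaction-time skewness as n × Σ(x − mean)³ / [(n − 1)(n − 2)s³], where x is a reaction time, n is the number of reaction times and s is their sample standard deviation. Make sure a high value reflects more than one slow trial.

Report the diet difference in premature percentage at each delay, with its confidence interval, as your measure of impulsive action in this task.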